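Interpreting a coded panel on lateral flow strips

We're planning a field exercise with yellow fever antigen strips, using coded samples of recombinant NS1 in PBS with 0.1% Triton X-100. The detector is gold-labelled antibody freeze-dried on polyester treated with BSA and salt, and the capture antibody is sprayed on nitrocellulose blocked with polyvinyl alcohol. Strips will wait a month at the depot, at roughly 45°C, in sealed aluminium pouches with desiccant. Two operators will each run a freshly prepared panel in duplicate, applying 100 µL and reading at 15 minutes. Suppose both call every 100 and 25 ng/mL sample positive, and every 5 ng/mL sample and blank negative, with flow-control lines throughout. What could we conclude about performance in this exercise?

Let's follow the NS1 from tube to test line. We apply 10, 2.5 or 0.5 ng per strip. Some could stick to the tube or membrane, but fresh preparation, Triton and blocking limit that loss, and enough clearly arrives at 25 ng/mL.

Next, it must meet gold conjugate that releases from the pad and still binds, followed by working capture antibody. Could a month at 45°C spoil either? Dry antibodies sealed with desiccant tolerate heat much better than wet ones, although some loss is possible. The control lines alone would not prove that NS1 binding survived, but the positive test lines do. Damage sufficient to hide 25 ng/mL has not occurred, and the negative blanks argue against aggregated gold creating false lines. Heat might have shifted the threshold somewhat, but we cannot blame it for the 5 ng/mL negatives, which fresh strips might also give.

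We can conclude that, after this storage, the strips detected 25 and 100 ng/mL with clean blanks and complete agreement between operators. The visual cutoff at 15 minutes lies between 5 and 25 ng/mL for recombinant NS1 in this buffer, so the 5 ng/mL samples are simply below the detection limit.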